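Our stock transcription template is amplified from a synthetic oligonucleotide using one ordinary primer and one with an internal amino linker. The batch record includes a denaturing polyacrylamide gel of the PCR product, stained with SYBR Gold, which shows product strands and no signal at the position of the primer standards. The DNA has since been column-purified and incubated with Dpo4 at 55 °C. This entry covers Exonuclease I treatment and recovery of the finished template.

A gel like this arises when PCR incorporates essentially all of the primers into product. When primers do remain, Dpo4 can extend them into nuclease-resistant dimers at 37 °C, and the polymerase and dNTPs must be removed beforehand. Here a sensitive stain detects none, so digest directly as usual.

1. Cool the reaction and keep a small sample as a reference.
2. Pipette in 0.5 µl of Thermolabile Exonuclease I for every 100 µl. The existing buffer suits the enzyme, so no exchange is needed.
3. Allow 4 minutes at 37 °C to clear traces of single-stranded DNA.
4. Move the tube to ice, which limits enzyme activity while the block warms. Then heat at 80 °C for 1 minute to inactivate the nuclease.
5. Bind the DNA to a column and wash twice to remove proteins and nucleotides. Recover it in 10 mM Tris-HCl, pH 8.0. Gel extraction is unnecessary because no plasmid was used.
6. Run it beside the reference on native and denaturing gels to confirm full-length template without shorter products.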